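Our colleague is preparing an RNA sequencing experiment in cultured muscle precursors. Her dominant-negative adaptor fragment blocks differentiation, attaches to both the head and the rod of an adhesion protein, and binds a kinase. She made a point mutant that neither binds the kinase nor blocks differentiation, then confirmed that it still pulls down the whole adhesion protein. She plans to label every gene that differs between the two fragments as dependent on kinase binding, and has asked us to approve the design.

The gene labels depend on the mutant having lost kinase binding alone, and her control does not show that. A fragment that has let go of the head could still recover the whole adhesion protein by its rod. Genes responding to the lost head contact would then be credited to the kinase, and more sequencing replicates would not expose the error.

Before making libraries, she should run six pull-downs, pairing each fragment with whole, headless and rodless adhesion protein. She should check expression in the inputs and use the very fragments destined for sequencing, because a mutation that is selective in a smaller domain may not be selective in these. The unmutated fragment must bind each shortened partner for that comparison to be readable.

If the mutant keeps both contacts, the design can proceed, bearing in mind that these blots do not measure affinity. If it loses one, she should seek a cleaner mutant or describe the genes as sensitive to the mutation, stating that kinase binding, the adhesion protein contact, or both may be responsible.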